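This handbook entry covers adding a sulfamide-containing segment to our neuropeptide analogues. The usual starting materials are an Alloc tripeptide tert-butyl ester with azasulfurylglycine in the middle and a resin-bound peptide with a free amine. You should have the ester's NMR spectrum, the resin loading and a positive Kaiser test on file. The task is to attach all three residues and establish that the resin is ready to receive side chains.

1. **Block the sulfonyl-bound hydrazide nitrogen with Fmoc first.** Otherwise, activation can split the fragment, leaving most chains with only its N-terminal residue. Stir the ester in aqueous dioxane with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents), for 1 hour at 0 °C and 18 hours at room temperature. Chromatograph the product.
2. Apply 1:1 TFA/dichloromethane for 1.5 hours. This releases the acid while sparing both carbamates.
3. Couple for 18 hours in DMF with acid, DIC and HOBt at 1.25 equivalents each. These base-free conditions do not replace step 1, because unprotected fragments can also cyclize with DIC.
4. Cap with acetic anhydride now, while the nitrogen is shielded from acetylation.
5. Treat twice with 20% piperidine in DMF, for 30 minutes each time. This opens the alkylation site, while Alloc keeps the N-terminus blocked.
6. Confirm the mass of a cleaved aliquot, since shortened chains also test Kaiser-negative. They fall short by 94 Da plus the fragment's C-terminal residue. Check every new peptide, because this guidance rests on a single family.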